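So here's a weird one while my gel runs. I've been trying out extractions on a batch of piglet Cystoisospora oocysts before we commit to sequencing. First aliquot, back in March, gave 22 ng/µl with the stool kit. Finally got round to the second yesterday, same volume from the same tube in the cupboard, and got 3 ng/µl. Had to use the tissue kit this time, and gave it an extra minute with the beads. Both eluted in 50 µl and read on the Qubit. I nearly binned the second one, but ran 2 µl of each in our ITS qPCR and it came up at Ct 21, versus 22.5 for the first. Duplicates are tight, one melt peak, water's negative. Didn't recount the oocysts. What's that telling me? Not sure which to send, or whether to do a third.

My bet is that the second is the better prep. Qubit measures all the double-stranded DNA, including bacterial and pig, while the qPCR measures your parasite. Coming up 1.5 cycles earlier means nearly three times the target in a seventh of the DNA, so roughly 20-fold richer, if both amplify equally well.

1. Most likely you have less background and better lysis. Eimeria stocks kept for weeks in dichromate at room temperature can give less DNA but a much higher parasite share, probably because bacterial and host DNA decays while oocysts protect their own. Your Cystoisospora may have done the same in the cupboard. The kit may also recover DNA differently, and the extra beating may have cracked more oocysts. Too much changed to say which.
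2. The first could be inhibited, hiding some parasite DNA, though that's less likely with a stool kit. Run both neat and at 1:10. Expect a shift of about 3.3 cycles, and clean up and retest either extract that shifts much less.

If the dilutions behave, send the second. You have about 140 ng, enough for most Illumina preps with a few PCR cycles, but confirm the facility's minimum and check fragment size. Ask for a shallow run first, since richer could still mean mostly bacteria.

I'd only do a third if that disappoints or they need more DNA. In that case, count the oocysts, bleach and wash them, then repeat the second method. Meanwhile, move the stock to the fridge.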